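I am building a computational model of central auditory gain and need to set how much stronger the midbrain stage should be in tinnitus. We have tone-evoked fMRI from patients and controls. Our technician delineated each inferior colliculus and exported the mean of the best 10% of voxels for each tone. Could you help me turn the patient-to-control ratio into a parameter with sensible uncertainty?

First establish whether that ratio survives a different outline. Very few voxels feed each value, and the boundary can influence patients disproportionately. An apparent gain increase can therefore disappear with a template and fixed voxels. Bootstrapping your existing export would miss that uncertainty.

1. Name your primary analysis, then prepare an atlas mask and individual masks drawn without knowledge of diagnosis.
2. Within each, take the top 10% by each tone's t-statistic, the top 10% by an all-tones F-test, and the whole mask. Use the F-selected set when comparing tones.
3. Compute 100 × mean tone coefficient / mean baseline signal from those same voxels.
4. Keeping participants and model unchanged, estimate group means, differences and ratios with confidence intervals for all six versions.
5. Most importantly, hold selection constant and test whether individual-minus-atlas amplitudes differ between groups. If they do, inspect mask volumes, registration, temporal signal-to-noise and voxel locations.

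Adopt a single gain only if the outlines roughly agree. Otherwise, simulate across their range. The evidence here is limited and supplies neither a correction factor nor grounds for assuming the atlas is right.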